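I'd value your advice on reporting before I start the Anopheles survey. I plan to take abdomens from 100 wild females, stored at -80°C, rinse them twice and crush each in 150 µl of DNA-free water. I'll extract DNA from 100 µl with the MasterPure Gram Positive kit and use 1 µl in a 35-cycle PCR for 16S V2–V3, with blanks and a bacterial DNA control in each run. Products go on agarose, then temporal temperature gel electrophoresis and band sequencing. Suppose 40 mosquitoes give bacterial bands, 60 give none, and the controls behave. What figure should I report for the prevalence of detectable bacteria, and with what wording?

Your figure depends on how much bacterial DNA gets from each abdomen into the tube. Freezing preserves it, rinsing removes loosely attached surface organisms, and crushing releases gut and tissue bacteria, with some left in the debris. You extract two thirds of the homogenate, lose some during lysis and precipitation, and amplify only a microlitre. Assuming a final volume of about 25–50 µl, each PCR samples roughly 1–3% of the abdomen at best. Light colonisation can therefore give no band, which the word "detectable" allows for.

Outright extraction failure is a separate concern, since a lost pellet or inhibition by a blood meal would look negative while your run controls behaved. However, the kit is designed to lyse tough bacteria, host nucleic acid helps carry the precipitation, and only a little extract enters the PCR. Five failures would move the estimate to 42% and ten to 44%. It would take twenty to reach 50%, the edge of your sampling uncertainty, and nothing here suggests failure on that scale. A mosquito-gene PCR on the negative extracts would be a cheap confirmation, particularly for blood-fed females.

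I would report 40%, with wording such as: "Bacterial 16S rRNA gene sequences were detected by 35-cycle V2–V3 PCR in abdominal extracts from 40 of 100 wild females (40%; 95% confidence interval approximately 31–50%)." Describe the other 60 as having no detectable amplification under these conditions, without calling them bacteria-free, and state whether individual extracts were checked for amplifiability.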